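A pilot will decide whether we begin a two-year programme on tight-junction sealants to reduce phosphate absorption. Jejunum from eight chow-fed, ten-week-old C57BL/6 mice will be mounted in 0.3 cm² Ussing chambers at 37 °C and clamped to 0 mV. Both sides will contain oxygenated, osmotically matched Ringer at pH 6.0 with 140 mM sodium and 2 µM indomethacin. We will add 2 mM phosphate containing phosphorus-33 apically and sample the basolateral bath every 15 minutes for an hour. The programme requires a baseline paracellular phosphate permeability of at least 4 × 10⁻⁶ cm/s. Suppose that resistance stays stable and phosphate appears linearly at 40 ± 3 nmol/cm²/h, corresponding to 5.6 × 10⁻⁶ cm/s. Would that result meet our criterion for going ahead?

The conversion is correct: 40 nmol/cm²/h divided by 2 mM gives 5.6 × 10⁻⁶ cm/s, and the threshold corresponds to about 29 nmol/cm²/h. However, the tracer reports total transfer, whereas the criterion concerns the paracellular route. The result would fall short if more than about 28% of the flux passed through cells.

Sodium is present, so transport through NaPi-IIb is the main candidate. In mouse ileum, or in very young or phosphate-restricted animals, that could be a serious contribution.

Adult jejunum has much less of it, but what matters is whether that smaller amount can carry about 11 nmol/cm²/h. Being scarce relative to ileum does not answer this. Nor does saturation at 2 mM, which means that the carrier is running at its maximum and says nothing about how that maximum compares with diffusion. The acidic bath may slow it, but cannot be assumed to stop it.

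The planned controls do not settle the share either. Clamping the tissue to 0 mV leaves the sodium gradient and potential across the apical membrane intact, and a steadily working carrier would also give linear appearance with stable resistance. The cellular contribution could therefore lie on either side of 28%.

Direction can separate the routes. With no voltage across the tissue, diffusion between cells should be equal both ways, whereas sodium-coupled transport favours absorption.

The result would not yet meet the criterion, because it establishes only total apparent permeability. The pilot should include adjacent segments from the same mice, with the labelled 2 mM phosphate added basolaterally and the apical bath sampled. The programme should go ahead only if that reverse flux also clears about 29 nmol/cm²/h, allowing for its uncertainty, in tissue whose absolute resistance gives no sign of an edge leak.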